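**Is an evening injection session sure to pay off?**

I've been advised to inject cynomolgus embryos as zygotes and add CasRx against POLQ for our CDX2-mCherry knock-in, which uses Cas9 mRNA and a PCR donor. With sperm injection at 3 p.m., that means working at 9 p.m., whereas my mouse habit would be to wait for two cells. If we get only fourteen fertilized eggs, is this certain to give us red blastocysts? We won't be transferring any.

**Best answer:** Both changes work in exactly your system, so expect a substantially better yield, although no protocol guarantees a particular count from fourteen eggs.

With those reagents at cynomolgus CDX2, two-cell injection produces a far smaller fraction of positive embryos than zygote injection. Your mouse experience points the wrong way here. Holding on until four cells, to get nearer the monkey's later genome activation, gives the poorest result, even if you inject all four blastomeres.

The knockdown is a further gain of around 25 percentage points, which averages three or four extra positives for every fourteen embryos scored. CasRx destroys POLQ RNA and leaves the gene intact, temporarily curbing an end-joining pathway that uses the same resected ends as homology-directed repair.

Make 10 µl of RNase-free mix with Cas9 mRNA, CasRx mRNA and purified donor, each at 100 ng/µl, plus your sgRNA and four POLQ guides, each at 50 ng/µl. Come in at 9 p.m. and put 1–3 pl into every egg showing two pronuclei.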